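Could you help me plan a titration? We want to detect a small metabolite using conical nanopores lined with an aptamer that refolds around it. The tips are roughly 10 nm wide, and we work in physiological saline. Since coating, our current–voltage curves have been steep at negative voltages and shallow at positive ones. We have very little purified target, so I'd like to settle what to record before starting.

Your lopsided curve is the key detail: the pore rectifies, and its shallow side should carry the signal. Refolding alters how densely the DNA's charge is packed and, we think, how readily ions cross the layer. Those changes pull together on the shallow side but oppose each other on the steep side, so choosing the bigger current could waste your target.

Record a complete sweep per dose to verify this, then plot fractional change from blank near +0.5 V. An expanding layer should push that current up, and a contracting layer should pull it down.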